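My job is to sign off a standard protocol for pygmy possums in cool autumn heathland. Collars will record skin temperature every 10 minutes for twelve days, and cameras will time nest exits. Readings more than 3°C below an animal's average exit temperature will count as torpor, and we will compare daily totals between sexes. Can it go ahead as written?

Everything rests on a baseline borrowed from the same body. If that baseline shares in the response, subtraction gives the wrong size of effect. I remember the mouse ear irradiated on one side: its shaded side seems a perfect control, yet unaccountably loses deep pigment, enlarging the contrast.

Exit temperature is my shaded side. Should possums leave with cool skin, the threshold would drop and torpor would shrink on paper, most of all in whichever sex leaves colder.

Whether they do is an open question for me. Cool-climate bats can, and they also stay cold for days, so neither emergence nor the mode guarantees a warm anchor. I'll hold approval until trial records show whether exits follow steady warm spells. Failing that, I'll borrow the unvalidated bat alternative: pool each animal's readings, find the 80th percentile and subtract 3°C. Then I'll verify that each percentile is really warm, because with under about a fifth of readings warm, it will sink as well.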